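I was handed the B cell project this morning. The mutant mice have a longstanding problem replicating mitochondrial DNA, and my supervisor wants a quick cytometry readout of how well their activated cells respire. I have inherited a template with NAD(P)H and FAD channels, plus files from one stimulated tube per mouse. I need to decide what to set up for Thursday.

My instinct says NADH will pile up and pull FAD/(NAD(P)H+FAD) down, but that is inhibitor logic. These cells may never rise above resting NAD(P)H, leaving their ratio higher despite weak respiration.

So I need unstimulated tubes for both genotypes, and 45–60 minutes of equilibration with and without glucose. Then comes the real test: I'll read, add oligomycin (titrating near 10 µM), and reread until steady. If controls gain NAD(P)H while high-ratio mutants sit still, I'll suspect impairment. Not every lab sees this pattern, so I'll measure oxygen use too.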